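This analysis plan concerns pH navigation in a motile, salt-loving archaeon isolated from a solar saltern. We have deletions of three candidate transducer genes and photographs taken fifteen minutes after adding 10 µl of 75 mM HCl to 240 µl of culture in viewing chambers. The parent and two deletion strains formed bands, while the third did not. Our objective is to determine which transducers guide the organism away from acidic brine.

The photographs will be secondary evidence. Their mixed dose is 3 mM (75 × 10 / 250), whose effect on pH we will measure in fresh and spent medium. Chamber-wide acidification could abolish banding while sparing gradient sensing, and complementation, salt or buffer controls would not expose this.

The primary outcome will be immediate escape from a microinjection needle at unchanged bulk pH. Delivery will start near 0.4 picoliters per minute of 25–100 mM HCl, in matched brine, into 270 µl. Filming will cover five seconds before insertion and 30 afterward. Because these settings come from bacteria, a pilot with the parent will establish whether slower swimmers need longer. A motile, nonchemotactic control will check for displacement by flow.

We will count swimmer tracks in background-subtracted projections, calculate 100 × count / pre-insertion mean, and test strain-by-time interactions by repeated-measures ANOVA, using at least three movies per strain.

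Single, double and triple deletions will be compared. Escape lost only in combination will indicate redundancy, and faster escape will suggest modulation. Whether banding misleads in archaea is unknown, so we will report both outcomes.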